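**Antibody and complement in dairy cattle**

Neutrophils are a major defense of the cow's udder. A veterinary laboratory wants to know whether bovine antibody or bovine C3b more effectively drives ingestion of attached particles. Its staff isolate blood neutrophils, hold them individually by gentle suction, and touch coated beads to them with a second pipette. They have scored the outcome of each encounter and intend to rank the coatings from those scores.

Such scores can flatter a weak opsonin. Human neutrophils engulf pipette-delivered C3b and IgG beads readily, but when cells and beads mix freely, many C3b beads get no further than the surface. Firmer, longer contact or handling may be responsible, though this is not established. The order in cattle has to be measured, and it should be measured in suspension. Pipettes remain useful for pull-in speed and cortical tension.

Begin with beads covalently carrying an Atto647 oligonucleotide. Apply the opsonins at equal densities and leave one batch bare. Shake roughly ten beads per neutrophil in serum-free medium at 37°C, initially for 10–25 minutes. Reduce the coating if uptake has reached its plateau, where strong and weak opsonins look alike.

Next, distinguish inside from outside. Stop uptake on ice and divide each suspension in two. Treat one portion with the complementary strand linked to BlackBerry Quencher, at a final 1 µM, and the other with buffer. Only exposed beads are dimmed. Leave both on ice for ten minutes, fix them, and run them through a flow cytometer with separate gates for neutrophils and loose beads.

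Provided the dye is equally bright after ingestion,

internalized fraction = (Q/U − r)/(1 − r).

Here Q and U are the mean signals of all neutrophils with and without quencher, less background, and r is the corresponding ratio for loose beads, ideally almost zero. Compare coatings within each cow. Counting fluorescent cells is no substitute, because a cell that ingests one of its five beads counts the same as one that ingests all five.

Finally, confirm bead positions confocally. Match bead size, temperature, antibody source and isolation procedure if comparing with pipette scores. The ranking may not extend to udder bacteria, which could supply additional stimuli.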